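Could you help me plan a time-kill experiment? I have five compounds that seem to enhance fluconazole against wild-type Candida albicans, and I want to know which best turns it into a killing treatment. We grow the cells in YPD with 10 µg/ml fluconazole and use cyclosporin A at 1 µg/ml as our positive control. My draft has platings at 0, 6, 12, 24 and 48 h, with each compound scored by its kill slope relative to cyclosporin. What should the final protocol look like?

Extend the run to 72 h and rank on the viable counts at that time. Under fluconazole, survivors can resume slow growth over several days, so two partners with the same early slope may finish far apart. Cyclosporin cultures can themselves regrow, which makes them a reference for early killing only.

1. Read the fluconazole-only MIC at 24 and 72 h. A rise of more than twofold indicates tolerance, the slow growth you want to abolish. Without it, this comparison may tell you little.
2. Start replicate cultures near 10⁵ CFU/ml, including untreated and single-drug controls. Consider fluconazole plus 15 µg/ml brefeldin A as a reference for sustained killing.
3. Sample at 0, 24, 48 and 72 h, even from flasks that seem cleared.
4. Wash the cells and spread them on drug-free agar. Include 100 µl undiluted, for a detection limit of 10 CFU/ml, and keep a wide dilution series late so that recovering cultures remain countable.
5. Rank by net kill, log₁₀(CFU at 0 h) − log₁₀(CFU at 72 h). Three logs is conventionally called fungicidal.
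6. Calculate rebound, log₁₀(CFU at 72 h) − log₁₀(lowest CFU), and compare it with replicate variation. List 24 h killing separately.
7. Treat partners below detection as tied. Larger plated volumes or lower partner doses may separate them. Continue sampling if counts are moving enough to change the order.
8. Confirm the leaders in a 72 h dose matrix. Resuspend each well, spot 2 µl onto drug-free agar and incubate for 24–48 h. Blank spots support killing, though they can miss sparse survivors.

The evidence for regrowth covers few conditions and its cause is unsettled, so let your own late plates show whether it happens in your strain. Empty plates prove neither sterility nor efficacy in animals.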